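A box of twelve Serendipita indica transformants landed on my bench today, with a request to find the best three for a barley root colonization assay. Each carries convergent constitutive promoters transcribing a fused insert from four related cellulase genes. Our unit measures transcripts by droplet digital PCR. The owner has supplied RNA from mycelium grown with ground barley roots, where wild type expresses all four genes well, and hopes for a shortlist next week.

Above all, I must put the candidates on living barley and measure all four targets there before I shortlist anything. Ground roots are an unreliable stand-in. A gene silenced in that medium could be unaffected in the host, or higher than in wild type, perhaps through feedback within the family. Convergent promoters give me no reason to expect otherwise, and precise droplet counts still describe only the sample I load.

To set the harvests, I'll follow wild type through the same barley system used for the colonization assay. I want an early and an established stage that between them catch every cellulase's induction.

Next I'll inoculate with all twelve lines, wild type and an empty-vector strain, allowing at least three biological replicates per stage. The supplied RNA becomes a comparison, and cultures will reveal any poor growers.

Each target needs its own assay outside the fused insert, as do the untargeted paralogs. I'll divide target concentration by the geometric mean concentration of stable, fungus-specific references, so that sparse colonization doesn't look like silencing. Dividing that ratio by the wild-type ratio in roots on the same day gives relative expression, the digital equivalent of 2^(−ΔΔCq).

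I'll rank from a table with a column for each gene and stage, since a combined score could bury an increase. Copy numbers will help me judge whether an induced transcript is a major or minor contributor. If all twelve share an escaping gene, I'll recommend a new insert or a claim confined to the others. Normal colonization would then not show that the family is expendable.

During the final assay I'll repeat the counts, measure total cellulase activity if practical, and require the same phenotype from independent lines.

I should tell the owner that this will take longer, and that the concern rests on a few pathogenic fungi. Setting the root counts beside the culture counts will show whether it extends to ours.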